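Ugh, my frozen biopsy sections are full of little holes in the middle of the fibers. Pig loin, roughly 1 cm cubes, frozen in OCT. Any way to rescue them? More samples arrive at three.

That sounds like ice crystal damage from slow freezing, which big cubes buried in OCT invite. The cut sections can't be repaired, but blocks often improve if you thaw them just fully at room temperature, remove the OCT, blot, trim and refreeze as below. Try a spare first, and don't rely on it for fiber size, enzyme activity or RNA.

Before three, get isopentane, liquid nitrogen, cork and dry ice ready. Trim samples to about 5 mm across, keep them out of saline and blot them dry. Stand each on cork with the fibers vertical, using only a dab of OCT or tragacanth at the base.

Chill the isopentane in a metal cup in liquid nitrogen until white solid forms on the bottom, around minus 150 to 160 °C. Plunge for about 20 seconds, move to dry ice with cold forceps, and let the bath recool between samples. Don't use nitrogen directly, because its vapor insulates the tissue. Without isopentane, use a metal block chilled in nitrogen and thinner pieces.

Store at minus 80 in prechilled tubes and cut near minus 20. Section the first block before freezing the rest. If it has holes, go smaller and colder. If holes only appear later, look for thawing during handling or storage.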